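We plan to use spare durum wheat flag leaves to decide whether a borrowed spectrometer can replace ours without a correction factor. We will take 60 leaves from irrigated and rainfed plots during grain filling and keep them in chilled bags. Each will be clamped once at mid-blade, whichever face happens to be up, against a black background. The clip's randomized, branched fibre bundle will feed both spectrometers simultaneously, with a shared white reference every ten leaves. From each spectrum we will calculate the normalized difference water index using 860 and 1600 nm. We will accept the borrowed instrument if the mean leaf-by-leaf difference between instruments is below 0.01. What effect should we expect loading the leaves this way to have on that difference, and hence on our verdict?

The two faces of a durum flag leaf can differ in wax, ridging and reflectance, and irrigation may alter those differences. Loading either face upward can therefore change a leaf's index. What matters for the verdict is whether that change reaches the two instruments unequally.

Each leaf is clamped once and read simultaneously, so both instruments see the same face, patch and water content. Any drying in the bag, condensation or compression by the clip is likewise shared. The black background limits light returning through the leaf, and whatever remains goes to both.

The light could still divide unequally at the bundle. If each branch viewed a different spot or angle, veins and surface glare might create a face-dependent disagreement. Randomized fibres make both branches sample essentially the same field, however, and a fixed difference in branch throughput divides out against the shared white reference. Lamp drift between references is also common to both.

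Inside the spectrometers, differences in wavelength calibration, linearity or stray light could make the disagreement depend slightly on the spectrum presented. Leaf face could act through that route, but only as a modest change in an already small instrument error. Neither 860 nor 1600 nm lies on a sharp leaf absorption edge, which further limits sensitivity to wavelength offsets. Any such disagreement is also a real instrument difference, which the comparison is meant to detect.

Finally, mixed faces may widen the spread of index values among leaves, but the criterion uses differences within leaves. The shared variation subtracts out before the mean is taken, so it should neither create a bias nor conceal one.

Loading the leaves whichever face is up should have a negligible effect on the mean difference and leave the verdict unchanged. Confidence in this is high, although whether the borrowed instrument meets 0.01 remains for the measurement to show. The leaves can be loaded as planned.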